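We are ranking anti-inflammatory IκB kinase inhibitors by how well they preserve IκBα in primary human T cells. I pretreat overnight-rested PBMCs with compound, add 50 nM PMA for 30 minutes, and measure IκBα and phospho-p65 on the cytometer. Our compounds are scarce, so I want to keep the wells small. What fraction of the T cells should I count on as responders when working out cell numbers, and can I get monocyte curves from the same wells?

Budget for essentially all T cells responding in uninhibited wells, and B cells too. Borrowing a low estimate from cytokine experiments would waste material, because this early pathway switches on with PMA alone and needs no ionomycin.

First run solvent and PMA without inhibitor to confirm that the entire T cell peak loses IκBα and gains phospho-p65, since donor variation is not well characterized. Then express each compound's effect as the fraction of that median shift it prevents. Monocytes offer no robust PMA window under these conditions, so give them separate LPS wells.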